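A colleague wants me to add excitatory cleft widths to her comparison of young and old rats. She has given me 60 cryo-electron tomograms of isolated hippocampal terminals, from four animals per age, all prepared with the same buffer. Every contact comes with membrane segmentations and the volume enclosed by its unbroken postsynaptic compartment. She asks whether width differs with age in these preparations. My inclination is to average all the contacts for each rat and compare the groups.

Tomograms like these come from homogenized tissue, in which terminals pinch off and take part of the neighboring spine with them. That part sometimes reseals and sometimes remains an open scrap of membrane. With an open scrap, the cleft can be some 8 nm wider than with a closed compartment, so unequal mixtures could pass for an age effect.

Here, though, every postsynaptic compartment is unbroken and has a measured enclosed volume. The open fraction is zero at both ages. I have a single class, and my first plan stands.

I will use her segmentations to calculate distances along the membrane normals, staying within the region covered by the postsynaptic density and using bilayer centers throughout. With the ages hidden, I will reduce each contact to one mean and then each rat to one mean. That leaves four values per group for a Welch comparison and a confidence interval on the difference. In the legend, I will state the landmarks and describe the sample as isolated terminals with sealed postsynaptic compartments.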